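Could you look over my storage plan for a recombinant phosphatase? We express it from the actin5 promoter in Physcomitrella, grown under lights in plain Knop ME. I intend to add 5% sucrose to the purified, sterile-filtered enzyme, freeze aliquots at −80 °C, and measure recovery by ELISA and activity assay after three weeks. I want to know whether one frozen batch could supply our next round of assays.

Your plan is suitable. Sugar is a concern when living moss is fed it during production, where two to three weeks of growth on glucose or sucrose can leave an actin5 line with very little measurable protein. Your sucrose goes into purified, filtered enzyme, so there is no tissue to respond to it. Here it is simply a common stabiliser for freezing.

Dissolve the sucrose in your usual storage buffer and mix it gently into the enzyme to reach 5% by weight per volume. Measure the starting ELISA concentration and activity after this addition, so that dilution is not mistaken for loss. Dispense single-use portions into low-binding tubes and freeze them all in the same way.

At three weeks, thaw three tubes and repeat both assays, with standards in matching buffer. Divide each result by its starting value to get the fraction recovered. Give most weight to activity, since an ELISA can also detect inactive enzyme. Go ahead and freeze the batch with the sucrose as planned.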